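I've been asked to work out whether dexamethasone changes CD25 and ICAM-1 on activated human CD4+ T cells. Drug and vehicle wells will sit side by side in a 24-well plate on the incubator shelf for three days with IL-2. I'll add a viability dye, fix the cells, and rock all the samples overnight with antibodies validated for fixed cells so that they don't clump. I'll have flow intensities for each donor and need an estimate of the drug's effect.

Rocking and these two markers make me pause. Live activated CD4+ cells rocked for days can end up with lower CD25 and ICAM-1 than stationary cells, IL-2 notwithstanding. Reports vary between labs, so if I were using motion to test the role of contact, I'd check both markers in identical moving and stationary plates.

But where does the rocker come in here? It comes after fixation. By then the cells can't adjust their receptors, and every sample gets the same staining treatment anyway. Throughout culture, drug and vehicle cells share a stationary plate with the same well size. Neither motion nor plate format separates my groups, and an extra culture arm would tell me nothing about dexamethasone.

What I need is the ordinary paired analysis. I'll gate single cells that were alive at fixation and record median intensity and percent positive for each marker. Then I'll calculate log2(drug intensity / vehicle intensity) within each donor. I'll run the protocol as written and report the mean ratio, with its confidence interval, as the drug's effect.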